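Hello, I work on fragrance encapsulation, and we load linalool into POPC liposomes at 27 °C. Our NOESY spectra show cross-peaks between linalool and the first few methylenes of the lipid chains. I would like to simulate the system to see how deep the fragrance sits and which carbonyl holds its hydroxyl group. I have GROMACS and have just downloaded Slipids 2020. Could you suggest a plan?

Download the original Slipids too, and make it your default. The update improves the headgroups but misdescribes linalool's neighborhood, giving coincident ester depths and around four times the sn-1 order error despite a normal area.

First, run empty bilayers identically with each version. Next, compare per-hydrogen upper-chain order parameters with published NMR values, treating splitting above 0.02 at sn-1 C2 or C3 as suspect. Then verify that the sn-1 ester is nearer the center than sn-2, allowing for block-averaged uncertainty. These checks cover only the lipid, so try both versions with linalool before naming a preferred carbonyl.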